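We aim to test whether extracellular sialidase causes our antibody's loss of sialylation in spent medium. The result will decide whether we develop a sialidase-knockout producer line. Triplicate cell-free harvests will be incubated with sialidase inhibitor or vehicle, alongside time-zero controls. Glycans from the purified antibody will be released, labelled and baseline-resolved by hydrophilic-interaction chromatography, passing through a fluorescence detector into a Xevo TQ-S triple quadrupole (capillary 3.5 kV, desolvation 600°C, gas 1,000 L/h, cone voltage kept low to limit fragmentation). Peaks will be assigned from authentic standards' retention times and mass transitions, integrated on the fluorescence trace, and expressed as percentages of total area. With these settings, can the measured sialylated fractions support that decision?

The source is hot and sialic acids are labile, so my first concern is that glycans could lose them during ionisation, even at low cone voltage, and mimic sialidase products. But the percentages come from fluorescence, recorded before anything reaches the source. Each glycan carries one label, so area tracks molar amount, and neither fragmentation nor ionisation bias can alter it.

Could source damage make me misname a peak? A sialylated glycan might give some signal in a neutral glycan's transition, but it would do so at the sialylated parent's retention time. Baseline resolution and authentic standards settle that.

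Loss before the detector would count. Release and labelling can remove some sialic acid, but all samples share that processing, so it would not create a gap between inhibitor and vehicle. Chemical hydrolysis during incubation should likewise affect both arms. With cells removed, newly secreted, poorly sialylated antibody cannot dilute the pool, and purification keeps other medium glycoproteins out of the total. Selective antibody degradation could shift percentages, but I would not expect a sialidase inhibitor to prevent it.

Could real activity go unseen? Removing one sialic acid from a disialylated glycan leaves it sialylated, but those species are resolved, so the shift remains visible. An ineffective inhibitor would leave both arms falling from time zero, which I could distinguish from no loss at all. Antibody sialylation is often low, but the triplicates will show whether a change exceeds the scatter.

A fall from time zero in vehicle that the inhibitor prevents would therefore point to sialidase activity in the medium and justify developing the knockout. The measured fractions can support that decision, and I would run the experiment with the settings as they are.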